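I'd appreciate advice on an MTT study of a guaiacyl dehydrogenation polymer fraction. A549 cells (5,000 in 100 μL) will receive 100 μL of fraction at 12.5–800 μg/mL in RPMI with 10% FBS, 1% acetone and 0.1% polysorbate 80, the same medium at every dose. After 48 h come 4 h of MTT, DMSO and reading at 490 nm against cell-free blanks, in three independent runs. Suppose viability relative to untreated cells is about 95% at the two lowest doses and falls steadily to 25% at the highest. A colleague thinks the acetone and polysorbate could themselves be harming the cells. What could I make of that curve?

The MTT assay was developed for soluble compounds that leave with the medium, contribute little colour and do not reduce tetrazolium. A guaiacyl polymer is coloured, phenolic and prone to aggregation, so it may meet none of those conditions. Retained polymer could absorb at 490 nm or generate formazan. Both effects add signal, however, so they would tend to hide toxicity. Producing a false fall to 25% would require the polymer to sequester most of the dye or formazan, which is much less likely with excess MTT and DMSO extraction.

The vehicle is diluted to 0.5% acetone and 0.05% polysorbate 80. Harm at those levels is conceivable, but every treated well receives the same amount, and the lowest doses retain 95% of the untreated signal. The vehicle alone therefore costs roughly 5% at most and cannot explain a further 70-point decline. It may still help deliver the polymer to cells.

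The curve supports a dose-dependent reduction in viable, metabolically active cells caused by the fraction in this formulation. If the stated doses precede addition, the exposure range is 6.25–400 μg/mL. Blanks containing matching polymer doses will sharpen the IC50, although MTT alone cannot distinguish killing from slowed growth or metabolism.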